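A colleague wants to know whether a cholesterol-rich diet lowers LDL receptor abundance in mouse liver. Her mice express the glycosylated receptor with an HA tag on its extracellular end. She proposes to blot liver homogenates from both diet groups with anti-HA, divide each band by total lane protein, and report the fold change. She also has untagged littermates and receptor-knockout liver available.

Her plan needs an antibody comparison first. Roche anti-HA misses the dominant, mature, N-glycosylated form of an externally HA-CLIP-tagged M3 muscarinic receptor variant on denaturing blots from HEK293-derived cells. Whether that extends to liver LDL receptor is unsettled, but it would leave her measuring a minor pool.

She should probe identical samples with anti-HA and an antibody against the receptor's cytoplasmic tail, using untagged and knockout liver, respectively, to exclude background bands. If the specific bands and their proportions agree, she keeps anti-HA. If HA under-reports one, she quantifies with the tail antibody.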